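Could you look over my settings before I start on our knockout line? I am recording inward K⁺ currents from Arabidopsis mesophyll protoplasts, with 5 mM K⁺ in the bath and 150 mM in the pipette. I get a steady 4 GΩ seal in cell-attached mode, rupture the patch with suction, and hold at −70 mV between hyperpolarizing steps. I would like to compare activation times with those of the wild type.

Keep your −70 mV hold. Negative holding becomes a concern when leaf protoplasts slip into whole-cell mode without first forming a gigaseal. Their inward current then often climbs until they die, and resting them at 0 mV usually lets them settle. Your cells have a steady 4 GΩ seal before you rupture the patch, so that precaution is unnecessary.

Let the pipette solution equilibrate, check access resistance, and run identical steps in both genotypes. Correct for the junction potential, then fit the activation time courses and compare them at matching voltages.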